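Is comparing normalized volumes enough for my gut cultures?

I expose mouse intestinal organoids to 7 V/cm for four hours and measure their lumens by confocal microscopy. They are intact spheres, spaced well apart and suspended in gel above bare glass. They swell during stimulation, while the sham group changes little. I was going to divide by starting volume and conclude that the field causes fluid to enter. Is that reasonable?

A quick reading of volume can get the direction of transport wrong when the lumen is a dome joined to a monolayer. The field makes that sheet crawl, and the dome can collapse, probably at its rim, while fluid is still being transported inward. Such experiments call for stalling migration with a titrated PI3K inhibitor and keeping only domes with motionless surroundings.

Your organoids are separate spheres in gel, so they have neither a surrounding sheet nor an attachment rim. Your planned comparison is appropriate. Adding LY294002 would only introduce a drug that might change transport.

Divide each lumen's volume by its own prestimulation average, plot field and sham over the same period, and summarize the difference across independent preparations. Flag any organoid that bursts, since the sudden drop reflects rupture. Greater swelling in the field supports net fluid entry.

If you also want to attribute that entry to ion transport, see whether bumetanide or CFTR inhibition reduces it. The volume curves alone establish net filling but leave its mechanism open.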